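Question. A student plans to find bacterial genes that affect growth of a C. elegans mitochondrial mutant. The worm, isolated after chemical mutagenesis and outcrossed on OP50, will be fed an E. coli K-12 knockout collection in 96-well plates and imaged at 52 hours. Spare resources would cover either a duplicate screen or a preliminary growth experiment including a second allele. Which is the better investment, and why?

Model answer. The design rests on a single lineage, assumed to be sound in an environment where it is untested. Whatever else that lineage carries will be read as an effect of the gene under study. Similarly, some canola backgrounds weaken a resistance gene, by an unknown mechanism, and the fungus is wrongly credited with overcoming it.

Here a second mutation exposed by K-12 food could slow the worms, and its modifiers would be reported as mitochondrial. A duplicate screen would reproduce the error. This is only a suspicion for this stock, but background loss of chca-1 is nearly harmless on OP50 and severely delays growth on HT115, a K-12 strain, without RNAi.

The preliminary experiment is better. The student should time outcrossed lines, wild type and a comparable independent allele to mid-L4, on OP50 and on the collection's parent strain, allowing at least five days. Eggs must be bleached, since 1% OP50 can mask the known defect. Only a line matching the independent allele on the pure new food should enter the screen.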